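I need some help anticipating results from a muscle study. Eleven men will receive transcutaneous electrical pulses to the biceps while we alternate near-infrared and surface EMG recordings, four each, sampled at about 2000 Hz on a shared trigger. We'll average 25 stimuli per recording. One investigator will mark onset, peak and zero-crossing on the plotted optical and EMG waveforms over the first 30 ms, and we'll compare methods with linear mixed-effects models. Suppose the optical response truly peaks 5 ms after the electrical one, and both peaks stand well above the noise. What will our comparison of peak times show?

Your comparison should show the optical peak arriving about 5 ms after the EMG peak, and the difference should be clearly significant.

At 2000 Hz, samples are 0.5 ms apart, so the delay spans ten samples. The shared trigger gives both signals the same time zero, and alternating the recordings spreads fatigue and drift about evenly between methods. Averaging 25 stimuli reduces random noise roughly fivefold, and each man contributes four recordings per method while serving as his own control.

Having one investigator mark the traces by eye does raise the question of expectation, especially as the two waveforms will probably be recognizable even without labels. To erase or seriously distort your result, though, that person would have to misplace peaks by several milliseconds in a consistent direction, which is a sizeable part of a 30 ms window. A peak well above the noise leaves little such freedom. I would expect marking errors of roughly one or two samples, perhaps a little more on a rounded optical peak. Judgement has more influence on a gradual onset, but that does not carry over to the peak times. Manual marking will not change this conclusion.

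For a rough idea of precision, suppose the optical-minus-EMG difference varies between men with a standard deviation of 2 ms, including measurement error. With eleven men, the standard error would be about 0.6 ms, giving a 95% confidence interval of approximately 3.7 to 6.3 ms around an estimate of 5 ms. Even with twice that scatter, you would very likely detect the delay.

Fit method as a fixed effect, with a random intercept and method slope for each participant, so that repeated recordings are not treated as independent people. Then report the method coefficient and its confidence interval as the optical lag.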